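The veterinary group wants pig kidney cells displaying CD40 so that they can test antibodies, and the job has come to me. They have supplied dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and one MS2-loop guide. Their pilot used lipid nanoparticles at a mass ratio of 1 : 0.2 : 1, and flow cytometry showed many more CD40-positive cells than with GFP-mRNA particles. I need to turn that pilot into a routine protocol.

Cutting MPH to a fifth looks cautious, but it leaves about 30 times the amount I should start with relative to guide. Surplus MPH can turn on a promoter with no targeting guide, and GFP particles cannot reveal this because they contain no MPH. I therefore do not yet know whether the guide works.

My starting point is 0.8 : 0.00625 : 1, or 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide per 100,000 cells. That recipe rests on limited evidence from human T cell lines, so pig cells need their own titration.

I will make separate particles for each RNA and change only MPH, covering 100 ng down to 0.1 ng and also omitting it. Each level gets both the CD40 guide and a scrambled guide with MS2 loops, in parallel wells. Subtracting the scrambled percentage positive gives specific activation. The protocol will use the least MPH that brings this close to its peak with scrambled wells near untreated levels. Then I will co-encapsulate, vary the total dose and check the scrambled wells again.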